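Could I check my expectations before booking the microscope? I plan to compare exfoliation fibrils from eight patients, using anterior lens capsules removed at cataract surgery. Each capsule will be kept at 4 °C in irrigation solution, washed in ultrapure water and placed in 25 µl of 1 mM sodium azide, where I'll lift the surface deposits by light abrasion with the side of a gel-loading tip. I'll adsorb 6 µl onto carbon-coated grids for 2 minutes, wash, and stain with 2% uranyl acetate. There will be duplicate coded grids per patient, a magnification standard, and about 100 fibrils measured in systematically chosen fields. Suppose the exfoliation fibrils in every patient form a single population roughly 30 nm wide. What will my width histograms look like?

Negative staining outlines whatever settles on the carbon, so the histogram depends on what your tip lifts off and how the stain dries around it. Exfoliation material sits loosely on the front of the capsule, and light abrasion should release it as tufts and individual fibrils. It is heavily cross-linked and poorly soluble, so I'd expect it to tolerate cold storage, the water wash and dilute azide.

Could the tip also bring up collagen that you would measure by mistake? To create a second peak, the capsule would have to shed plenty of discrete fibres resembling yours. But it is a tough basement membrane built mainly from type IV collagen and laminin, which form a fine sheet-like mesh. It lacks the bundles of banded fibrils you would get by scraping cornea or sclera. Gentle rubbing with the side of a flexible tip should remove little, and any fragments would look like sheets or amorphous debris, which you wouldn't confuse with 30 nm fibrils. I don't see that changing your distribution.

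That leaves ordinary measurement spread. Stain depth, slight flattening on drying, fuzzy fibril edges and your placement of the cursor will each broaden the peak. Your magnification standard takes care of the scale, and the coded grids and systematic fields limit selection bias. If the standard deviation were roughly 3 to 5 nm, 100 fibrils would give each patient's mean a standard error of about 0.3 to 0.5 nm, with perhaps a little more variation between grids.

So you should see one peak near 30 nm for each patient, with most measurements within several nanometres either side. The bars will be a bit ragged at that sample size, but duplicate grids should agree and the eight histograms should largely overlap. Go ahead and book the microscope.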